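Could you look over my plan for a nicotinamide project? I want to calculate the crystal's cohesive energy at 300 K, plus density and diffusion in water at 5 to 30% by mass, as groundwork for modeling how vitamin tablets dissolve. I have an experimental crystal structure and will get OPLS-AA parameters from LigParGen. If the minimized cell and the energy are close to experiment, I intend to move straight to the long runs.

Add crystal dynamics and a solution check before committing. Minimization only finds a nearby energy minimum, and even a disordered solid can have a convincing cohesive energy.

Urea shows the risk. Its LigParGen parameters amount to a different force field from tabulated OPLS-AA and make concentrated solutions too dense. They can also turn its ambient crystal amorphous while passing both of your proposed checks, though that is an isolated observation made by viewing a trajectory. Whether other hydrogen-bonded crystals such as yours collapse is an open question. LigParGen has worked for other small organic molecules, so keep it as a candidate.

1. Build a second topology from tabulated OPLS-AA, provided suitable atom types exist. Keep each set whole, because differences can extend beyond charges to Lennard-Jones and bonded terms.
2. Replicate your experimental cell into a supercell more than twice the nonbonded cutoff across in every direction.
3. Run each model for about 10 ns at 300 K and 1 atm, using pressure coupling that lets each axis respond independently.
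4. Overlay frames from throughout the run on the experimental structure. This is the most important step. The molecules should retain their arrangement, and cell lengths should fluctuate about steady values near experiment. Jumbled molecules stuck in place mean failure, however good the energy looks.
5. If neither model holds the crystal, check the coordinates, topology and simulation settings, and try another force field, such as GAFF.
6. For each survivor, simulate solutions across your concentration range. Obtain density from the average volume and diffusion from one-sixth of the long-time slope of mean squared displacement, then compare both with measurements.

Calculate cohesive energy only from runs in which the lattice survives. Spend your long runs on a model that preserves the packing and matches the solution properties you need, whichever source it came from.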